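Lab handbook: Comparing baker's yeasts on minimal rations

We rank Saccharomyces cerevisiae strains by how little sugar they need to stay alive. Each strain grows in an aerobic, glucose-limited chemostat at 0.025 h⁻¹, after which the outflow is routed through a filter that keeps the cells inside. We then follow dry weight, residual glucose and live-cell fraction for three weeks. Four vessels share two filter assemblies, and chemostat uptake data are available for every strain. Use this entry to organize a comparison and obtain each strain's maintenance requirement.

1. Fix both an earliest and a latest switch time. Volume changes equal dilution rate times elapsed hours, so seven take 280 hours here. Use that as a provisional target and confirm steady state. The familiar five-volume minimum describes medium washout and does not show that cultures will adapt equally to scarcer glucose.

2. Book the filter first and count backward to inoculation, giving every strain the same chemostat duration. If the filter is busy, inoculate later. In recombinant Komagataella phaffii, waiting about another week can nearly double later maintenance and reduce viability and biomass yield, despite adding few generations. A queue could therefore masquerade as a strain difference.

3. Analyze any delayed run separately, provisionally expecting higher maintenance and poorer survival. The evidence is limited to one strain of another yeast, with no known mechanism or threshold, so do not assume a twofold effect here. Establish our acceptable window with replicates at two or more durations.

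4. Fit each run's biomass accumulation using qS = μ/YXS + mS + qP/YPS. Here qS and qP are glucose uptake and production per viable biomass, μ is growth rate, mS is maintenance, and YXS and YPS are maximum biomass and product yields. Measure viability throughout and include death, because retained dead cells add weight without consuming sugar.

5. Build an independent prediction from the same strain's slow chemostats. Regress qS − qP/YPS against μ in moving windows of three dilution rates. Take the intercept, mS, and slope, 1/YXS, where they stabilize, since values from faster growth may not apply.

6. Compare each run with that prediction. With negligible production and death, viable biomass approaches D × CS/mS, where D is perfusion rate and CS is feed glucose concentration. Doubled maintenance roughly halves this plateau, so investigate a shortfall by checking chemostat duration, filter leakage and feed errors before marking a strain down.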